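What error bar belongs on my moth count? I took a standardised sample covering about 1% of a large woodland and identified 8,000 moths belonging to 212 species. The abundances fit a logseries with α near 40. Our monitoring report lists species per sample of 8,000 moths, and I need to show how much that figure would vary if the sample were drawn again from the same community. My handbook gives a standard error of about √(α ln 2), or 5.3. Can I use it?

Your figure is species per 8,000 moths, and 8,000 moths is what you actually identified. You are describing variation between samples of that size from one community, which is the question Fisher's variance answers. The handbook is right.

That variance causes trouble when it is attached to an extrapolated total, such as the richness of the whole woodland. It levels off near α ln 2 and takes no account of how little was sampled, so a projection from 1% of the area would have a real standard error about three to five times larger. Your report makes no such projection, and the sampled fraction calls for no adjustment.

Go ahead as planned. Your sample is much larger than α, so the limiting form is adequate: the variance is 40 × 0.693, or about 28, and the standard error is 5.3. Report 212 species per 8,000 moths, with a 95% margin of about ±10. State that this covers random sampling from an unchanged community, since weather, season and clumping can add variation to real catches.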